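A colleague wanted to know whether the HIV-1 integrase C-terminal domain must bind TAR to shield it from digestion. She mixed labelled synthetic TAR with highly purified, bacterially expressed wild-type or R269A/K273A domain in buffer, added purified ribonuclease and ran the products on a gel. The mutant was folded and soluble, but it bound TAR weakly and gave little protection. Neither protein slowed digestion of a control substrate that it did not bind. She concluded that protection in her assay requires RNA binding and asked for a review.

Her conclusion stands. The reason to pause over R269A/K273A is that it weakens binding to the host protein INI1/SMARCB1 about as much as binding to RNA. When the readout comes from cells or particles, as core morphology does, either loss could be responsible, and a normal folding result cannot distinguish them. Such work calls for measuring both interactions.

Here, every component was defined: a synthetic RNA, a purified enzyme and a domain made in bacteria, which have no INI1. The wild-type reaction lacked that partner just as the mutant reaction did. An INI1 binding measurement could therefore have no bearing on why the lanes differ.

The ordinary controls are the right ones. Her folding and solubility checks argue against a damaged preparation, and the control substrate argues against direct inhibition of the nuclease. She should quantify intact TAR relative to an undigested lane, compare equal protein concentrations and report the variation between replicates. The figure can then go forward as evidence that the domain protects TAR in vitro by binding it.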